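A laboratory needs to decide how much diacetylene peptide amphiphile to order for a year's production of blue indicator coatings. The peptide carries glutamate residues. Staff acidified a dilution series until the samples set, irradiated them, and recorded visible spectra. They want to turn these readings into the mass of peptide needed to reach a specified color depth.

Begin with how the color arises. For monomer loading c, path length l and reacted fraction f, the background-corrected absorbance integrated from 400 to 700 nm is S = Elcf, where E is the integrated absorptivity per reacted unit. The required loading is therefore c = S(target)/(Elf).

Both E and f depend on packing. Neighboring diacetylenes must meet in a particular orientation, and removing charge can gel the fibers without providing it. If acidification halves Ef, the order doubles, and a dilution series made entirely in acid cannot reveal the waste.

It follows that S should be maximized at fixed c and l first. Start with a 5 mM solution at pH 7 without added salt, although it flows, and compare pH 5 and 9. Follow irradiation from 30 seconds to an hour, then test around the best pH. Neutrality is only a starting point, since support for it is limited and the packing explanation is inferred.

Repeat the dilution series there, confirm the color in a coating, and calculate mass as concentration × total volume × molar mass. Because E is unknown, S does not give absolute conversion.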